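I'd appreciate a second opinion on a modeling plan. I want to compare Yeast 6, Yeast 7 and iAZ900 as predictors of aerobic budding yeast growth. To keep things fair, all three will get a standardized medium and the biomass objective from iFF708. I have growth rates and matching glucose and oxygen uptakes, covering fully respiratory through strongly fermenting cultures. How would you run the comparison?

Close the mitochondrial aspartate transport reaction in all three models first. Give `r_1117` bounds of `(0, 0)` in Yeast 6 and 7, do likewise for its counterpart in iAZ900, and keep the aspartate-glutamate exchanger active. Then constrain glucose and oxygen to each culture's measured uptakes, maximize growth and compare with your measured rates.

The two constraints are necessary, but in your setup they aren't sufficient. All three models overpredict at high glucose-to-oxygen ratios, as in your strongly fermenting cultures, because of a high-flux loop through that reaction. With it blocked, they correlate well with measured growth. Tuning ATP maintenance leaves the loop in place, so don't begin with that.

Why does the model allow this, and is the transporter itself the mistake? It may be, since the reaction as modeled seems to lack support in the literature. The real error could also sit elsewhere in the loop, with the block simply breaking the circuit. Your choice is the same either way, so apply the block to every culture in the comparison.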